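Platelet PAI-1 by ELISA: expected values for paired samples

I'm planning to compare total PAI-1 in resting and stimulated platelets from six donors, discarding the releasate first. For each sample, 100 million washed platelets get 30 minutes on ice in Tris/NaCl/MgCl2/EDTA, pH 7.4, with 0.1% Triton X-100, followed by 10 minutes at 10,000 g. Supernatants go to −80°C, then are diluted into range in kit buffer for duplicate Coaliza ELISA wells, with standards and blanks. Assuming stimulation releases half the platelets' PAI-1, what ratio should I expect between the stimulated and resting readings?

Expect a stimulated-to-resting ratio of about 0.5, after blank subtraction and correction for any difference in dilution.

You discard the releasate, so each lysate reports what the platelets retained. With 100 million platelets in each sample, losing half the PAI-1 leaves half as much antigen. A total PAI-1 assay detects both active and latent protein, so conversion to the latent form during handling won't appreciably alter that comparison.

Triton could in principle affect antibody binding, but it starts at only 0.1% and is diluted further in kit buffer. A tenfold dilution, for example, leaves 0.01%, which is below the level of mild detergent commonly used in ELISA buffers. Both lysates also contain the same buffer, so if you dilute each pair equally, any small proportional effect on signal cancels in the ratio.

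Convert the absorbances to concentrations with the standard curve, then calculate the ratio within each donor. Absolute amounts may differ considerably among your six donors, but their paired ratios should cluster around one half.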